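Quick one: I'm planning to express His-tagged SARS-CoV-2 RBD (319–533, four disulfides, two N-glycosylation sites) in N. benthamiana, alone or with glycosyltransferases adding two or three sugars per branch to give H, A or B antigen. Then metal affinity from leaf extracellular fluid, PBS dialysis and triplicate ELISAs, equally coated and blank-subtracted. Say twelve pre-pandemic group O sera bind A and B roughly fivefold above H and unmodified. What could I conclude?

The obvious reading is that the natural anti-A and anti-B antibodies in group O sera recognise the sugars you've built onto the RBD. Group O donors carry H themselves, so low binding to that version fits.

Could the longer glycans instead alter folding and expose protein epitopes? That would require one extra terminal sugar per branch, the only difference between H and A or B, to rearrange a domain held by four disulfides. Those sugars are added in the Golgi, after folding in the ER, and sit at the tips of flexible chains. Twelve people never exposed to SARS-CoV-2 would also need antibodies to the newly revealed protein surface. Together, that is very unlikely. Equal coating and the low H and unmodified signals also account for protein amount and shared plant glycan epitopes.

The straightforward reading holds: your RBD displays accessible A and B antigens, and pre-existing ABO antibodies in group O sera bind them.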